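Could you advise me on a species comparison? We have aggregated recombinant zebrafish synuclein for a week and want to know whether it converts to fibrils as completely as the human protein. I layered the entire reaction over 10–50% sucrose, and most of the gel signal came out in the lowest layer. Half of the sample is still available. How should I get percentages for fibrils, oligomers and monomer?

Remove the fibrils first, because that lowest layer may also hold dense oligomers. Spin the reaction in sucrose-free buffer at 100,000g for 30 minutes, which should leave such oligomers suspended. Measure s, the supernatant concentration over the total. Immediately run the supernatant on your gradient at 113,000g for 4 hours, and find m, the share of recovered protein migrating like fresh monomer. Your percentages are 100(1 − s) fibril, 100sm monomer and 100s(1 − m) oligomer. Evidence comes mainly from one γ-synuclein variant, so confirm that zebrafish fibrils pellet fully, and inspect the pellet and deepest fraction by electron microscopy.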